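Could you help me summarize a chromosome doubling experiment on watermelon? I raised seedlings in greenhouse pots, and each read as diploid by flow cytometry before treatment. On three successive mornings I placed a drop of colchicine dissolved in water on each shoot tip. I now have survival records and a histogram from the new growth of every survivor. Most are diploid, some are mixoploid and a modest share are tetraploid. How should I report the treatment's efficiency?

A hasty tally would overstate efficiency by pooling mixoploids with tetraploids or leaving out the seedlings that died. Crediting the doubling to colchicine, however, is reasonable here.

That attribution becomes doubtful when cultured explants are shaken for days in liquid medium with solvent. Such handling can yield some polyploids without a drug, so a low yield has to exceed that of a matched solvent-only control. Your seedlings stayed in pots and received drops made up in water, so they never met those conditions. You also know that each began as a diploid.

Go ahead with the usual calculation. Count each plant once, as dead, diploid, mixoploid, tetraploid or octoploid. Divide the number of tetraploids by the number of seedlings treated, and then separately by the number of survivors. Give a binomial 95% confidence interval for each proportion, with mortality and mixoploid frequency alongside. No deduction for culture handling is needed.

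Retest later growth on the tetraploids before using them as parents, since a single leaf can miss diploid sectors.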